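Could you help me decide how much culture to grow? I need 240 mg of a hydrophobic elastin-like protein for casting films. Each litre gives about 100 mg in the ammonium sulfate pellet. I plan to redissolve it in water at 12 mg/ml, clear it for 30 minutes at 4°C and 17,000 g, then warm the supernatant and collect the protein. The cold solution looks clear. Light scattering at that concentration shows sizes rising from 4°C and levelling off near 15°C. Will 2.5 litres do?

Probably not, because that volume assumes almost complete recovery. Your protein is beginning to aggregate at the temperature of the cold spin, even though it looks clear. Most should stay in the supernatant, but the longer you spin, the more you discard. Provisionally allow for losing a third in 30 minutes, or a fifth in 2 minutes.

Calculate culture volume as target mass ÷ [yield per litre × (1 − loss)]. Your current plan needs 240 ÷ (100 × 0.65), or about 3.7 litres. A brief spin needs 240 ÷ (100 × 0.80), or 3 litres. Add a margin for later handling.

Those allowances rest on limited evidence, so check them before scaling up. Spin aliquots for 2, 5, 10 and 30 minutes, checking their temperatures afterward. Measure your band in both fractions by gel densitometry, correct for dilution and volume, and calculate loss as pellet ÷ (pellet + supernatant). Budget from the shortest spin that clears contaminants.

Try this before adding urea, which at 4 M can prevent the protein from precipitating when you warm it.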